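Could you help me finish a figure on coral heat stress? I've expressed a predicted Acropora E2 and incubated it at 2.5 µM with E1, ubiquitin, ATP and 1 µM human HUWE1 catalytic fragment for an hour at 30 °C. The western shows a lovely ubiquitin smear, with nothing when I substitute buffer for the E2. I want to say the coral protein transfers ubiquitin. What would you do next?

Make the catalytic cysteine-to-alanine version and run it beside wild type, also at 2.5 µM, after verifying that it folds and cannot accept ubiquitin. Buffer is an insufficient comparison because HUWE1 fragments can smear with an E2-like protein that carries nothing, though how often is unknown.

Next, leave out the ligase and any partners, charge the wild type for ten minutes at most, and seek a band roughly 8.5 kDa higher that DTT removes.

That band plus a clean mutant lane supports your sentence. Should both versions smear, your enzyme may still work, but this figure cannot demonstrate it.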